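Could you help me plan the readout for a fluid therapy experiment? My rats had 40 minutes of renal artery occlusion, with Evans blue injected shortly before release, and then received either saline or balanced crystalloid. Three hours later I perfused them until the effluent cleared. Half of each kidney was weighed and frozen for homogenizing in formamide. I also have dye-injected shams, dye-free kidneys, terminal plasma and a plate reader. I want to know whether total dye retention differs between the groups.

The detail that matters is that your tissue is going into formamide. Evans blue can mislead when someone looks for leaked dye by brightfield in thin paraffin sections, where tubules may be colorless even though the organ was dark blue. That job calls for albumin immunostaining. You will recover dye from bulk tissue and measure it in solution, so go ahead with the standard extraction.

1. Code the samples to conceal the groups. Weigh a representative piece of each, dry it to constant weight and calculate its dry-to-wet ratio.
2. Weigh the remainder and homogenize it in a recorded volume of formamide, such as 4 mL per gram. Use gloves and a fume hood.
3. Incubate the capped tubes at 60 °C for 24 hours, treating all groups alike.
4. Centrifuge until the supernatant is clear, because cloudiness adds absorbance.
5. Read equal volumes of samples, blanks and Evans blue standards in formamide at 620 and 740 nm. Dilute anything above the standard range.
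6. Correct for heme pigments. A common formula is corrected A620 = A620 − (1.426 × A740 + 0.030). Check that it brings your dye-free kidneys close to zero, and derive your own coefficients if it does not.
7. Obtain concentrations from the standard curve. Calculate dye content as concentration × extract volume × dilution factor / estimated dry weight. Using dry weight keeps edema from lowering the result.
8. Compare the two fluid groups with each other and with shams, using one value per rat. Check plasma dye concentrations for poor injections or unequal dilution.

Give the most attention to the quality of the flush. Congested vessels can hold dye even after the effluent clears, so note any kidney with a persistently bloody medulla. Your result is total retained dye, which is the quantity you asked for, and you need no immunostain to obtain it.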